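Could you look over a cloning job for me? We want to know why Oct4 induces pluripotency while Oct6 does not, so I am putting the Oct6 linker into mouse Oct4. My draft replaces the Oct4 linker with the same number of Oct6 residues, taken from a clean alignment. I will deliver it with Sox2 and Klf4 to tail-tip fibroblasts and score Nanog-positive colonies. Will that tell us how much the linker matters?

It will once you check the downstream junction. The basic cluster that begins the homeodomain is longer in Oct6, so an equal-length exchange can carry its first arginine into Oct4. That residue can apparently turn a weakened protein into an inactive one, exaggerating the linker's importance. Here is my plan.

1. Highlight the full stretch of arginines and lysines in each protein, including any ahead of the annotated homeodomain. Line up both ends, leaving a gap within Oct4's cluster.
2. Use structures to find the last equivalent residue of the POU-specific domain, and begin the swap after it.
3. Finish the Oct6 piece immediately before its cluster, and continue with all of Oct4's cluster. Do not pad or trim to restore the length.
4. Read through both joins, confirming that the cluster has Oct4's sequence, length and charge.
5. Run this construct, a version with the extra arginine, and wild type together at matched expression. Credit the linker only with the loss that both chimeras share.

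The evidence is limited to this pair in mouse fibroblasts and leaves open whether charge or spacing is responsible. A neutral residue in the arginine's place would help you tell.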